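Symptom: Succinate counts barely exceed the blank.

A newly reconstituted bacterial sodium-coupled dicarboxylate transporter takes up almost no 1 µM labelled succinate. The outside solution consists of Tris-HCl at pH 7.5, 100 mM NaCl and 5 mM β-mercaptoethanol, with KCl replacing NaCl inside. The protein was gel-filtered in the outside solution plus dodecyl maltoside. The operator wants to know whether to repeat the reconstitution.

The reductant here is β-mercaptoethanol, which has no carboxylates. A buffer can silence this kind of transporter when it contains millimolar amounts of something sharing succinate's binding groups, such as the tricarboxylate TCEP. Nothing in these solutions, including the purification carryover, fits that description. Keep the buffer and investigate the preparation in the ordinary way.

1. Pellet or float the liposomes and run them on a gel to confirm that protein was incorporated.
2. Check that detergent removal was complete, because leaky vesicles lose both the sodium gradient and accumulated label.
3. Confirm that the vesicles were loaded with the potassium solution and diluted into the sodium solution only at the start of the reaction.
4. Assay a batch known to be active, if you have one, to check the label, filters and washes.
5. Inspect the gel-filtration trace for aggregation.

Repeat the reconstitution if incorporation was poor or the vesicles leak. If the protein has aggregated, purify a fresh batch first.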